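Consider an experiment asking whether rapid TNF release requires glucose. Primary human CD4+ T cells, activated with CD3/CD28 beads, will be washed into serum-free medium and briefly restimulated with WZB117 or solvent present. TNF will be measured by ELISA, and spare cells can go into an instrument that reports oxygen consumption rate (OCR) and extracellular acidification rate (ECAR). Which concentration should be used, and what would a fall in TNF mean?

Start from what produces the signal. Secretion can draw on both glycolysis and respiration, so a fall in TNF points to glycolysis only if respiration is preserved. A low dose does not ensure this. In such cells, during short exposures without serum, WZB117 reduces OCR at just 1 µM, while its block of glycolysis deepens with dose and is complete only at 100 µM. Since outcomes differ between laboratories, both pathways must be measured in the cells at hand.

The design follows in four steps.

1. With no glucose outside the cell, an OCR change cannot come from blocked glucose import. Therefore, record baseline OCR and ECAR in flux medium with 1 mM glutamine, omitting glucose, serum and bicarbonate.
2. The pathways respond over different concentration ranges. Therefore, give separate wells solvent or 1, 5, 12.5, 25, 50 and 100 µM inhibitor, and follow them for 24 minutes. This interval provides the most important OCR comparison.
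3. Glycolysis acidifies the medium once it has substrate. Therefore, supply glucose to 1 g/L and calculate the rise as ECAR after glucose minus ECAR just before it. Then add 2-deoxyglucose to 4.5 g/L, which should reverse a glycolytic rise.
4. Glucose itself lowers OCR, so a selective blocker would leave OCR above the control after glucose. Therefore, require OCR to equal that of time-matched solvent wells before glucose, but only to be no lower afterwards.

A usable concentration meets both OCR conditions, removes most of the ECAR rise and preserves viability, although other off-target actions are not ruled out. One that leaves the rise intact cannot test dependence on glycolysis. Confirm the comparison under the conditions of the TNF assay.

Nothing in this reasoning guarantees that such a concentration exists. If either OCR condition fails, do not attribute lost TNF to glucose from the drug alone. Test it independently, starting with glucose withdrawal and add-back.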